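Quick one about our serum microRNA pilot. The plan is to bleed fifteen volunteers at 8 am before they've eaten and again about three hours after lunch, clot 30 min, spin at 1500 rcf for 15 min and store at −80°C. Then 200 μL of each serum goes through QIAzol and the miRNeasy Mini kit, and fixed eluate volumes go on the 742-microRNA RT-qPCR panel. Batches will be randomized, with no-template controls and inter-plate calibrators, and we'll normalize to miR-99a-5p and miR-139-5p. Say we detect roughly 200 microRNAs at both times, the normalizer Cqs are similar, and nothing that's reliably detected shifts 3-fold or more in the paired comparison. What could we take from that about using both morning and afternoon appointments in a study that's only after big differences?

Let's start with what lunch adds to the tube. Triglycerides might rise from roughly 1 to 2 mg/mL, or 4 in a strong responder, so our 200 μL holds under a milligram. Against that we have about 1 mL of QIAzol and 200 μL of chloroform, enough to dissolve far more fat. We already load roughly 14 mg of protein at either time, and our nanograms of RNA are nowhere near the column's capacity of about 100 μg. Nothing is close to saturating.

Could lipid still reduce recovery, with normalization hiding the loss? A threefold loss would delay Cqs by about 1.6 cycles and push faint microRNAs out of detection. Because we load fixed volumes, similar raw normalizer Cqs and about 200 detections at both times argue directly against that. Selective losses of that size would show in the paired comparison.

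Then we have timing. Three hours is near the usual triglyceride peak, so we've set a sensible challenge. We could miss a brief earlier response, but it would have to triple a microRNA and vanish within a couple of hours, which is unlikely to be a general problem.

So we can reasonably use both morning and afternoon appointments for a study seeking large differences among these reliably detected microRNAs. We've tested feeding and time of day together, which matches the practical question. We should keep processing identical, record draw and meal times, and spread appointments similarly across groups. The conclusion doesn't extend to subtle shifts, microRNAs at the detection limit or grossly lipemic patients.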